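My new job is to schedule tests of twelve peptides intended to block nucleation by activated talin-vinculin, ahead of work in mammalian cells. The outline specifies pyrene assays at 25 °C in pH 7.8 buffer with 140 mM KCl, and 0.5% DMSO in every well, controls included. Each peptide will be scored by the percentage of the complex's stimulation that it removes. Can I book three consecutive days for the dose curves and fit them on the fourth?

Solvent effects come to mind first, but the DMSO is matched throughout, so they won't masquerade as inhibition.

My score needs a signal to remove, though, and that signal has to survive a mixture that borrows just one condition from the cell. Taking on a native handicap without the native advantages can switch a process off. The handicap here is salt, which screens binding. The advantages are warmth and lower pH, which probably increase the supply of actin nuclei. I could spend three days collecting curves, only to divide by a stimulation near zero and miss every good blocker.

With salt alone raised, this pair's nucleation is gone by 75 mM KCl at 20 °C and pH 7.8, and I can't count on five more degrees to rescue it at 140 mM. It is strong at 100 mM KCl, 37 °C and pH 7.0, so I'll adopt all three, setting the pH warm. First I'll book a pilot day for actin alone, each protein and the complex, with an activity control at 25 mM KCl, pH 7.8 and 20 °C. The dose curves get booked once the warm assay shows clear stimulation.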